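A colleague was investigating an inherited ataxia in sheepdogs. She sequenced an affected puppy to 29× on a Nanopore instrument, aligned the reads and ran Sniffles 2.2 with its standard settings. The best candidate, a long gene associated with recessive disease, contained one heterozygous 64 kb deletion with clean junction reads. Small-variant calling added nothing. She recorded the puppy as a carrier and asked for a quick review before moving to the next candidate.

The deletion looks sound, but the record should read "undetermined". Sniffles can call one deletion correctly and discard a larger one on the other chromosome. Above 50 kb, it requires central depth to fall below about 0.66 of flanking depth. A heterozygous loss sits near 0.5, so patchy coverage can push it over the limit.

Before leaving this gene, she should plot binned depth across it and a few megabases on each side, widening the bins until normal regions look steady. Copy number is twice local depth divided by the diploid baseline. She should then rerun with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, which can restore a rejected deletion. The false-positive rate of these settings is unknown, so each new call needs matching depth and junction reads.

Any large gain should be judged from depth, since tuning and realignment may both leave it uncalled. If a second variant appears, she should phase the pair with reads or optical mapping. "Carrier" is justified only when the other exons have normal dosage and no credible second variant remains.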